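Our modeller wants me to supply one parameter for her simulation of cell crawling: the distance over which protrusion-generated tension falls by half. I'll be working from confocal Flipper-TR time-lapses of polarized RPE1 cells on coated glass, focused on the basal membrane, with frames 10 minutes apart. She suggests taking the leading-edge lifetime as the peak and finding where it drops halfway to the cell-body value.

First I must lay the protruding-edge profile over the retracting-edge profile, to see how much of that peak belongs to protrusion. In such images the last 1–2 µm reads high even at edges moving backward. Using it as the peak would raise the halfway level and shorten the distance, so her simulation would confine tension too near the front. In polarized RPE1 cells, the protrusion-driven decline is linear over more than 10 µm.

I'll assign edge types at a threshold of 0.2 µm/min, then calculate Σ(nτ)/Σn at each depth, weighting arrival times τ by photon counts n.

Provided both profiles have a rim and only the front one goes on falling, I'll work beyond the rim. My first attempt will be a straight line starting 2–3 µm in and ending at 10–12 µm. The interval is unproven, so the visible linear region will set its final limits.

I'll send her the distance at which that line's excess over baseline halves, along with its slope in ns/µm, and list the rim separately.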